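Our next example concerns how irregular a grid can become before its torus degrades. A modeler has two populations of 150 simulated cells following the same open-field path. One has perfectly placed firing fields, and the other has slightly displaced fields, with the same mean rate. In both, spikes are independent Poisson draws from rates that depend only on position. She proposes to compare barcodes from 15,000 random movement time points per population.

In real grid cells, moments of high population activity tend to show the torus best, probably because they fall on the peaks of shared oscillations. Random sampling largely loses that torus, yet it favors the torus of a plain Poisson model. So when you compare a recording with such a model, you run both selection rules on both and add an oscillating control.

But look at what generates her spikes. Rates depend only on position, in both populations. Neither has a shared rhythm, and there is no recording in the comparison. Picking the busiest moments would mostly pick lucky excess spikes on both sides. Her random sample is the right choice, and she needs no extra arm in the analysis.

She should go ahead and draw her 15,000 points, apply the same dimensionality and point reduction to each set, and compute persistent homology through H2. She then compares how clearly two loops and one cavity stand out, repeating over about 20 simulations and draws. A consistent difference tells her what displacing the fields does in this model.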